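Three hours after meeting mycophenolic acid, Bacillus subtilis cells have raised their stress signal only halfway. Another compound, CCCP, gets them there in twenty minutes, probably because it drains energy more directly. Whenever a timetable is transferred from a brisk response to a gradual one, most of the latter can go unseen.

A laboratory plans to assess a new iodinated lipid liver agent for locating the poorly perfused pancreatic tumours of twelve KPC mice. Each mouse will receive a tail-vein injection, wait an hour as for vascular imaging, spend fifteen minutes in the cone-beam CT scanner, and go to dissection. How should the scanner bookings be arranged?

Every booking depends on an inherited waiting time, and a wait that is too short disguises lag as failure. Blood brightens promptly, like cells given CCCP, whereas the tumour may be the slow responder. An efficient one-day rota could therefore end in the rejection of a workable agent.

The established liver agent Fenestra LC behaves this way. It mainly marks vessels at one hour, but by 24 hours KPC tumours have patches as bright as liver, and contrast survives to day six. Support is qualitative and the retention unexplained, so another lipid needs separate validation.

Book a few mice with ultrasound-confirmed tumours for scans at one hour, 24 hours and six days, postponing dissection until the last. Compare tumour with liver and kidney each time. Reserve provisional next-day slots for the rest, and adjust them to the pilot's result.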